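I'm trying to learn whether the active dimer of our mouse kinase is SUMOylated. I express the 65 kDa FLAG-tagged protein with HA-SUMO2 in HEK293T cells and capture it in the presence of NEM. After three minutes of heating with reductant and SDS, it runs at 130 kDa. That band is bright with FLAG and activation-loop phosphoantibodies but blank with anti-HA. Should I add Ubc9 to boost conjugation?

Before adding Ubc9, split the dimer. It could already carry SUMO that antibodies cannot reach, even though FLAG and the activation loop are exposed. Hold the beads in reducing 2× SDS loading buffer for much longer, testing up to an hour at 95°C, since the right duration must be found empirically. Stop once FLAG signal has moved almost wholly into monomer. Blot this next to your three-minute sample, with a SUMO-positive control. A band emerging around 80–85 kDa with both HA and FLAG would suggest that the dimer was hiding SUMO.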